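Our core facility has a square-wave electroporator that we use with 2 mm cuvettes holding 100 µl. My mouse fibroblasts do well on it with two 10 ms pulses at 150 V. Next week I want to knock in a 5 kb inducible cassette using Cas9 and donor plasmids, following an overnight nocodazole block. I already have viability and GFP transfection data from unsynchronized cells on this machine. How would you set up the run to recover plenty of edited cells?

Retune the pulse on blocked cells. Your 150 V sounds gentle, but field strength is voltage divided by gap, and 150 V across 0.2 cm is 750 V/cm. That equals 300 V in a 4 mm cuvette, which untreated fibroblasts tolerate but which can kill most of them after a night in nocodazole. Your existing viability data cannot reveal this.

If you keep the block, do the following.

1. Give 0.7 µg/ml nocodazole for 15 hours. Avoid letting it drift to 18, because survival suffers.
2. Scale the mix to your chamber, with about 800,000 cells and 8 µg plasmid in 100 µl Opti-MEM. Use ethanol-washed DNA near 2 µg/µl.
3. Aim for 625 V/cm, where most cells should live. For you that means **125 V**, with two 10 ms pulses 10 seconds apart. Do not copy the 250 V used for wider cuvettes.
4. Run about 110 V and 150 V too, and seed the same number of blocked cells without pulsing.
5. A day later, divide each live count by the unpulsed live count to get survival. Measure transfection as well, and adopt the voltage producing the most live transfected cells.

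You may do better without the block, as its effect on knock-in is small. Take untreated cells and include 2.8 µl of 2.5 mg/ml nocodazole in the 100 µl mix. The resulting 70 µg/ml really is meant to be a hundredfold above the culture dose. Start at your normal 150 V, plate in medium without drug, and refresh it 15–18 hours later. The gain in apparent knock-in can be around fourfold.

Not every lab sees the same effects, and these figures derive from just one reporter line. Matching field strength also only approximates a change of cuvette. Check for yourself with a small run that includes a 2.8 µl DMSO control. Assess editing after roughly ten days and sequence PCR products spanning both junctions, since antibiotic-resistant cells may lack the targeted insert.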